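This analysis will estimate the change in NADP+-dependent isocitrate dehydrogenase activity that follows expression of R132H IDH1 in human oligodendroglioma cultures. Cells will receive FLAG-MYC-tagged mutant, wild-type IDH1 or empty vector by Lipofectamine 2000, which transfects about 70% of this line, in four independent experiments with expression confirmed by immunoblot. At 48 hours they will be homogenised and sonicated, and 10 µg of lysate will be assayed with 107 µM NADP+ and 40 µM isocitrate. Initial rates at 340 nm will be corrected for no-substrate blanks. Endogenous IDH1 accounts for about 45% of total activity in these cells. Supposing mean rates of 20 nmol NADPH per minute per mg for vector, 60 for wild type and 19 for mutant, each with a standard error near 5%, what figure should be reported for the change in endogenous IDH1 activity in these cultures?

Absorbance at 340 nm reports net NADPH formation from all sources, including endogenous IDH1, mitochondrial IDH2 released by sonication, and the introduced protein. Endogenous IDH1 supplies about 9 of the vector's 20 nmol/min/mg. With no inhibition, the mutant lysate should read about 20, whereas complete inhibition in the transfected 70% would give roughly 13.7.

The mutant could distort this signal in either direction. R132H consumes NADPH while reducing α-ketoglutarate, but neither is supplied, and little accumulates during an initial-rate measurement. It could also conceal inhibition through its own isocitrate oxidation. Replacing a loss of 3 units would require about 8% of the 40 units added by wild type, assuming similar expression. R132H binds isocitrate poorly and should fall well short of that at 40 µM.

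Another possibility is that newly made mutant pairs too little with the endogenous enzyme. The wild-type increment implies roughly a sixfold excess of introduced protein in transfected cells, so comparable mutant expression should provide ample partners for new subunits. Older dimers may persist at 48 hours, which limits extrapolation to tumours with lifelong expression. However, any enzyme that escapes pairing really is active in these cultures, so this does not bias the quantity requested.

Total activity falls by 1 nmol/min/mg, or 5%, with a standard error of about 1.4 if the means are treated as independent. Assuming IDH2 is unchanged, dividing by 9 gives the figure to report: an estimated 11% decrease in endogenous IDH1 activity, with a standard error of about 15 percentage points, which is no detectable change. The rough 95% interval runs from a 50% decrease to a 25% increase, so modest inhibition remains possible. No correction for transfection efficiency is needed for a figure describing the whole culture.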